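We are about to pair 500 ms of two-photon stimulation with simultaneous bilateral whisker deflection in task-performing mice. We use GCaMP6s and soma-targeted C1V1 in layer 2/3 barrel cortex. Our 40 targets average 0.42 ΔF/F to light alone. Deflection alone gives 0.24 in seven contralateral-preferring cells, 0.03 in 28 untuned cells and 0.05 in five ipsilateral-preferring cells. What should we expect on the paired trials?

Expect your seven driven cells to reach the full sum, about 0.66 ΔF/F. Although deflection recruits inhibition, the net loss of roughly 0.1 lands on the other classes, giving about 0.35 for untuned cells and 0.37 for ipsilateral-preferring cells. Discounting everyone would undersell the seven, and a pooled average would bury them.

1. Confirm the classes on independent trials, using ROC analysis of one side against the other and of deflection against blanks.

2. Measure the light response, P, separately for each class, and substitute it for 0.42. With S as the whisker response, predict P + S for driven cells and P + S − 0.1 for the rest.

3. Interleave light, whisker, paired and blank trials. Calculate the shortfall D = P + S − C for each class and session, where C is the paired response.

4. Check that D shrinks towards zero as whisker responsiveness rises.

The 0.1 figure has a narrow evidence base, so adopt your own D once you have it, and measure it again if you change power or timing.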